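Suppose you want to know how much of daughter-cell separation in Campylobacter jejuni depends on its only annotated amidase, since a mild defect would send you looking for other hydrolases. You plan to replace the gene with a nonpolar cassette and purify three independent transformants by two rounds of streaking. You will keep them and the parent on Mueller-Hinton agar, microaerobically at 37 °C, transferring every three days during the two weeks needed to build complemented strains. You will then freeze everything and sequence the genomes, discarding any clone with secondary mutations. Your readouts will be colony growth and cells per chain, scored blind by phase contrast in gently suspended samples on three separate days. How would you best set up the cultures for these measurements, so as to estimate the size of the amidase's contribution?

A mild defect is the result that would send me after other hydrolases, so I care most about anything that could make a severe defect look mild. Rough handling could break chains, but gentle suspension limits that, and blind scoring guards against my expectations. The nonpolar cassette and complementation address effects on neighbouring genes.

The two weeks on agar trouble me more. If losing the only annotated amidase badly impairs separation and growth, any variant that partly restores them has a large advantage. Four or five transfers give it many generations to spread. Three independent transformants offer limited protection because all face the same selection, and measuring on three days would simply reproduce the adapted phenotype. Complementation could still correct the remaining defect, making everything appear sound.

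Would sequencing rescue me? It should catch a fixed point mutation, but if all three lines acquired one, I would discard them all and have no earlier stocks. A culture containing several different suppressors could also give a clean consensus sequence, because none need be in the majority. Moreover, C. jejuni switches genes on and off rapidly through slippage in homopolymer tracts, changes that are easily missed or dismissed as background variation. I could therefore accept an adapted population, see short chains and respectable colonies, and underestimate the amidase's contribution. I do not know that suppression will occur, but it is most strongly favoured precisely when the enzyme matters most, and avoiding the transfers costs only a few freezer vials.

I would freeze each transformant and the parent immediately after purification, including slow, small colonies, and build the complemented strains from those stocks, freezing them just as promptly. Each measurement day would begin with a fresh revival and the same minimal growth for every strain. Since even purification allows some selection, I would do the planned sequencing on the cultures actually scored, examining minority variants and tract lengths. Only a defect that was mild in those cultures would start me searching for other hydrolases.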